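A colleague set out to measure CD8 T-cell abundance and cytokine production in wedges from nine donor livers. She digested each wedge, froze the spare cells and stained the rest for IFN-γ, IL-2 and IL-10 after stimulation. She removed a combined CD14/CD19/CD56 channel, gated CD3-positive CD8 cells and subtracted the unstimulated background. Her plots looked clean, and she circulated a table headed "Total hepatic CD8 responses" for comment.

The table does not yet describe total CD8 cells. Her exclusion channel removes CD56-positive T cells and, less obviously, genuine CD8 T cells carrying CD14, probably obtained from myeloid neighbours. The latter are especially good producers of all three cytokines. They may be a small minority in one liver and approach half in another, so her counts and responses could be low by different amounts in every row.

I recommend repeating the stain as follows.

1. She should separate CD14 into a channel with minimal spillover spread and dump only CD19, with CD66b optional. HLA-DR, CD36, TLR2 and TLR4 are unsuitable replacements because they mark the same cells.
2. She should block Fc receptors and favour an Fc-silenced recombinant CD14 reagent.
3. Her gates should run through lymphocyte scatter, strict singlets, viability, CD45, dump exclusion, CD3 and CD8, excluding CD4 if space permits. Monocytes fall away on scatter and CD3.
4. Only afterwards should she divide the cells by CD14, using a fluorescence-minus-one or isotype control.
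5. She should rule out attached monocytes by confirming comparable size, CD45 and T-cell receptor signals in both subsets, preferably with imaging. Donor blood should have hardly any positives.
6. Her table should show both subsets and the combined response, fp + (1 − f)q. Here f is the CD14-positive share, p its responding proportion and q that of the remainder. Dumping CD14 costs f of the cells and f(p − q) of response.
7. She should list unstimulated values, since subtraction conceals this subset's resting production.

The frozen vials allow a first look, but she should determine f on fresh cells from upcoming livers, logging age, dissociation and freezing history. Experience varies between laboratories, and only her own measurements can show whether the omission was serious here.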